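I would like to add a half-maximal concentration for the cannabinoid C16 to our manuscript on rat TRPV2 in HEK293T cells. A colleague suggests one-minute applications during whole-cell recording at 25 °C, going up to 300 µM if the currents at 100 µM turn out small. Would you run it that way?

Stop at 100 µM, which is C16's solubility limit, and change the temperature instead. In your system, warming alone only doubles the small currents. Prior heating enlarges them greatly, but at 25 °C they remain unfinished after several minutes, so one-minute readings fall short.

Combine the two. Give one drug-free ramp to about 60 °C, then work at 42 °C. Wait for steady currents at 10, 30, 60 and 100 µM, subtract the warm baseline, and fit a Hill curve. Publish an apparent half-maximal concentration with those conditions stated, or report it as unresolved if the top remains steep.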